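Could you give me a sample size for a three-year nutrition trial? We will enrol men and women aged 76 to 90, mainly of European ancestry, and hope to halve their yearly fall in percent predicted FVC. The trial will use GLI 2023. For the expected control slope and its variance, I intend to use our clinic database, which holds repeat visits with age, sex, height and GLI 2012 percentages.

Most people would put the database slope straight into a power calculation, but it changes with the reference. GLI 2023 predicts roughly a quarter to a third slower relative decline at these ages, so percent predicted falls faster. Past about 78 in average-height women and 91 in men, its prediction also exceeds every GLI 2012 group, lowering European participants' scores.

Compare both equations across your ages, sexes and heights. Multiply each stored percentage by old prediction / new prediction, then refit the slope and variance. Size the trial on those, and report a parallel calculation using GLI 2012 Other, the four-group average.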